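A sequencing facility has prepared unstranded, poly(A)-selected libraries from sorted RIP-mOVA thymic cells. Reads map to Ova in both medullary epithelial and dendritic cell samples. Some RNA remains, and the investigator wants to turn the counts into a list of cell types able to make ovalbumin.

These reads arise from polyadenylated RNA whose orientation is lost during library preparation. Counts therefore track S+A, sense plus antisense, while only S encodes ovalbumin. A positive total is compatible with S=0.

Ordinary qPCR measures the same sum, possibly explaining why several RIP-mOVA antigen-presenting subsets score positive while RIP-OVAhi signal stays within mature medullary epithelium. Neither a shared promoter nor tolerance data supplies S.

It follows that each line needs its strands measured separately. Prepare stranded libraries and report S and S/(S+A) per population, allowing that dendritic expression may prove real.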